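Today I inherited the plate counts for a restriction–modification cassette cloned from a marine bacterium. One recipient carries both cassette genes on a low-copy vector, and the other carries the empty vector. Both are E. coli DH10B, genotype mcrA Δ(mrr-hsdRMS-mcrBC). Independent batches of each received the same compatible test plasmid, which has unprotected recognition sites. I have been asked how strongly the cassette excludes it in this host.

My control lacks the methyltransferase as well as the endonuclease. That would worry me in a native host, where missing methylation might derepress a methylation-dependent nuclease and disguise strong restriction. But DH10B lacks functional McrA, McrBC and Mrr, so those barriers cannot switch on.

I can therefore compare these recipients directly. I will divide the control's transformants per microgram by the cassette strain's, calculating the confidence interval on log efficiencies and converting back. If it lies tightly around one, I will report little restriction of this plasmid in this host.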